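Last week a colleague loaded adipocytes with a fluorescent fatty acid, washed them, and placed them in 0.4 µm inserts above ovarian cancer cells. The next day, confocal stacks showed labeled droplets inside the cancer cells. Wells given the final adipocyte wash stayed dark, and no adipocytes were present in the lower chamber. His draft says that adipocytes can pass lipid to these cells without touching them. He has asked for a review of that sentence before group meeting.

The sentence can stand. Inserts become misleading when recipients stay dark, because the pores may hold back large vesicles or lipid droplets. Such a negative needs testing with unfiltered conditioned medium before anyone concludes that contact is required.

Here, however, the label reached the cancer cells across the membrane. The wash control addresses dye carryover, and the stacks place the signal inside the recipients. Any retention by the pores could only have reduced the transfer he saw, and he claims nothing about its total amount. He should present the insert result as planned.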